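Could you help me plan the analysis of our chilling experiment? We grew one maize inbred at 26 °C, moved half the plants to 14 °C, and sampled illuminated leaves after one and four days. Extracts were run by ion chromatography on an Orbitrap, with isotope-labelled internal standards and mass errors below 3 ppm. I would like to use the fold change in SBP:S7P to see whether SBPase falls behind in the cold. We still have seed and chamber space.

Use that seed to find out what fraction of your SBP takes up newly fixed carbon. In maize, most of the signal can stay unlabelled, inflating SBP:S7P severalfold. It may be SBP held outside the cycle or a compound that mimics it. Accurate mass and internal standards cannot distinguish a second pool or a co-eluting isomer. Fold changes are also vulnerable: a constant background dampens real changes, while a shifting one creates false ones. Whether chilling shifts it is untested.

1. Repeat both treatments and both sampling days. Feed leaves humidified air containing ¹³CO₂ at ambient concentration, keeping each plant's light and temperature unchanged.

2. Freeze-clamp without shading at intervals from ten seconds to sixty minutes. Collect unlabelled controls too.

3. Integrate every isotopologue of SBP, S7P and the other cycle intermediates, and correct for natural abundance. Calculate enrichment as E = Σ(i × mᵢ)/n, where mᵢ is the fraction with i labelled carbons and n is the carbon count, seven for SBP and S7P.

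4. Inspect the plateaus. If all are low, check the gas supply and photosynthesis. If SBP matches its well-labelled neighbours, keep its total. If it stays low while its product S7P labels strongly, some signal comes from outside the cycle.

5. For each treatment and day, estimate the active fractions as f ≈ 1 − m₀ at the plateau. Each should roughly equal that compound's E divided by the enrichment of well-labelled intermediates.

6. Calculate (SBP × f_SBP)/(S7P × f_S7P) and report it beside the raw ratio. This is a reasoned estimate, which assumes complete turnover of the active pool and no labelling of the remainder.

7. Compare warm and chilled profiles with and without SBP, and keep the conclusions common to both. You can do this now, while the ratio remains unvalidated.

A rise in the corrected ratio would suggest that cold changes the balance between enzymes. To show that SBPase limits photosynthesis, you would need to alter its activity and measure assimilation.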